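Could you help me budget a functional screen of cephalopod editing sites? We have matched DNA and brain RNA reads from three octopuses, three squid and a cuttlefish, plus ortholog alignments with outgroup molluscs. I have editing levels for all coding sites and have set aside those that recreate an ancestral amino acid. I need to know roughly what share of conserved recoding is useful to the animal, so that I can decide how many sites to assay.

Useful editing needs both amino acids to be tolerated, so it will often restore an ancestral residue, just as compensatory editing does. Your remaining sites may also prefer G today. Put the excluded sites back, then work through each ancestor-to-descendant path.

1. Call ancestral editing from two species other than the tested descendant, at least one descending from that ancestor, and average their levels. Omit the tested species from conservation filters too, or you will lose the very substitutions you need.
2. Count nonsynonymous and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw).
3. Suppose every site simply prefers A or G. If weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. At least NG = N − NA prefer G.
4. Measure background nonsynonymous and synonymous A-to-G rates, RN and RS, at ancestral adenosines retained in two other species.
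5. Compare observed substitutions at strong recoding sites with the minimum, NA × RN + NG × RS.
6. Simulate repeatedly, drawing all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the fraction of totals at or below your count.
7. Remove a never-substituting share of N until the simulated median matches your count. That share estimates the adaptive fraction.

Labs disagree, for unresolved reasons, on whether these sites become G less or more often than synonymous edited sites. Before spending anything, change the species set and the ancestral editing rule one at a time. Try other trees and thresholds, and recompute backgrounds within edited genes, over 200 bases from recoding sites, since those genes may evolve slowly.

Budget from the low end of your estimates. Overlapping paths are not independent, and short branches or small site sets lack power. The fraction covers shared, strongly edited sites collectively and cannot pick your candidates.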